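A nanovial is an open particle that holds one cell and traps the antibody it secretes. When many are loaded together, even on ice, antibody wanders into the wrong vials. It stays there through washing, and cells that secreted nothing are scored as secretors.

Closed containers can mislead as well. When genes in separate lipid vesicles are selected for making an ingredient of their own replication, inactive genes get copied too, probably on ingredient that seeps from other vesicles. Both assays assume that a signal belongs exclusively to one kind of occupant.

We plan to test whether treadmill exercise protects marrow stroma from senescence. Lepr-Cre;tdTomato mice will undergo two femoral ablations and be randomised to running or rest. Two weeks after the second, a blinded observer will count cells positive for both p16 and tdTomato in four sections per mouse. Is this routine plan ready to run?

It too treats a transferable mark as exclusive, and whatever else acquires such a mark is counted under the wrong name. Stromal cells are the source here, and the recipients are their own adipocyte descendants, which multiply in number after repeated injury. If running simply limited marrow fat, it could appear to protect stroma. Because the mark is handed down genetically, no blocker or tighter barrier will help.

The plan needs another stain first. In twice-injured marrow, most p16 in this lineage is in adipocytes, which sorted-cell qPCR would largely miss. Include perilipin and LepR antibodies, and establish ownership of nuclei in z-stacks. Tabulate total and p16-positive cells per area for adipocytes and for perilipin-negative, LepR-positive stroma. Credit exercise with a stromal effect only if the proportion positive falls in that second class.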